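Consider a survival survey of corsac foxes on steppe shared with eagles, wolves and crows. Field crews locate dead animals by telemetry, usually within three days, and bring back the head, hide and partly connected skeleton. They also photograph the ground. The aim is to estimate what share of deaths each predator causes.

Each carcass records an attack followed by a meal. During an eagle attack, talons may pierce the upper neck and shoulders without touching the skull, and the fox may bite off feathers. During the meal, birds remove wounded flesh and can sever ribs, while closed jaws may shelter their contents.

It follows that counting only wounds that bled misses eagle kills, and that the mouth may preserve the last evidence. Because handling can displace it, begin there. Record jaw position, search from teeth to throat, photograph feathers, and pack them dry and separately using clean forceps. Since meals and scavengers also supply feathers, have the species identified.

Some wounds may survive in the hide, so next sample their margins for DNA and skin the head and forequarters. Distinguish talon punctures from paired, crushing bites.

Bleeding implies a living victim, so hemorrhagic talon wounds establish eagle predation. Eagle feathers in the mouth are indirect, making it probable if no other killer is indicated. Rib damage belongs to the meal and alone leaves the cause undetermined. Not every victim bites, so empty mouths exclude nothing.

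Error rates are unknown, and extension from Arctic foxes is tentative. Compare assignments with tracks, and report totals both including and excluding probable cases.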